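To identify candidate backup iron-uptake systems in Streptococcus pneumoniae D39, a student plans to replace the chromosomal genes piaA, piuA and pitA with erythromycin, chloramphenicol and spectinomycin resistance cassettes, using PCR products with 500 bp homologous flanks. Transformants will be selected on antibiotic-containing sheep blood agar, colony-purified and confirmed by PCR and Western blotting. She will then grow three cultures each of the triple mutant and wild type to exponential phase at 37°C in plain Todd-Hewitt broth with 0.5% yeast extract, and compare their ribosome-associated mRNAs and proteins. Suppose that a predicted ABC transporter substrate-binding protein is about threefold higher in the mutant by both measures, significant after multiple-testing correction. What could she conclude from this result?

You might wonder whether the mutations will persist in broth without antibiotics, but these are chromosomal replacements made by double crossover. There is no plasmid to lose or duplicated target sequence to loop out, and a purified clone has no wild-type copy from which to restore the genes. Even losing a cassette would not bring its gene back. Plain broth is actually the better comparison, because antibiotics given only to the mutant would themselves disturb translation.

The cassettes could alter neighbouring genes, and the mutant may grow more slowly, so some expression changes may be indirect. Effects on downstream genes would mostly fall within transporters she already means to disable, and matter chiefly if her candidate lies beside an insertion, which is easy to check. Harvesting both strains in exponential phase limits growth-stage differences, although a general stress response could still contribute.

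She can conclude that the binding protein is upregulated in the triple mutant, with agreement between ribosome-associated mRNA and protein pointing to increased synthesis. That makes its transporter a reasonable candidate backup iron-uptake system, which is what she set out to find. It does not yet show that the system carries iron. Her next steps would be to see whether added iron lowers its expression, delete it in the wild-type and triple-mutant backgrounds and measure iron content and iron-limited growth, and test the purified protein for binding to iron sources such as haem or ferrichrome.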